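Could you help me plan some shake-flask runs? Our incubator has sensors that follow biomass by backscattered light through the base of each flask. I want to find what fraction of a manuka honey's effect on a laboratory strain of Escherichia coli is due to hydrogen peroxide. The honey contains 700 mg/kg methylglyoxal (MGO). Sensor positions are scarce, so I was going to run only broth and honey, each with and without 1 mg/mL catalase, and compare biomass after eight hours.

Reserve positions for MGO alone, with and without catalase, even if that means more runs. Catalase can partly relieve MGO inhibition, so your layout could count that relief as peroxide activity. Changing the detector does not remove this problem.

1. Make artificial honey from sugars and water, with 700 mg/kg MGO. Prepare a sugar-only version too.

2. Find the least catalase that clears a peroxide spike in your honey, and use that throughout.

3. Inoculate at about 1,000 cells/mL and scout 1–32% w/v honey. Expect delays around 1–4% and no growth around 8–16% for a susceptible strain. Add intermediate doses where delays are measurable.

4. At each chosen dose, run real honey and the MGO mixture together, both with and without catalase. Include untreated, catalase-only and sugar-only flasks. Also try an equal mass of albumin in place of catalase. Rescue by albumin would suggest protein binding, although the mechanism is unproven.

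5. Record for 24 hours. Sub-inhibitory manuka mainly extends lag, so at eight hours a delayed culture can look completely inhibited, while a late endpoint can look normal.

6. Subtract each flask's blank and interpolate when it reaches 10% of the untreated maximum. Confirm that your sensor resolves this level. Report flasks that never cross as over 24 hours, and omit them from subtraction.

7. Obtain each delay, D, by subtracting the crossing time of broth with the same catalase treatment.

8. Calculate P = D(honey) − D(honey + catalase) and R = D(MGO) − D(MGO + catalase) at each dose.

9. Give the peroxide share as roughly (P − R)/D(honey) to P/D(honey). If R is negligible, plain subtraction will do. If P does not exceed R beyond replicate error, you have not shown a peroxide contribution.

This range is unvalidated. It assumes that delays add and that MGO acts similarly in both honeys, so check it against measured peroxide production in diluted honey. Call the remainder non-peroxide activity, since it need not all be MGO.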